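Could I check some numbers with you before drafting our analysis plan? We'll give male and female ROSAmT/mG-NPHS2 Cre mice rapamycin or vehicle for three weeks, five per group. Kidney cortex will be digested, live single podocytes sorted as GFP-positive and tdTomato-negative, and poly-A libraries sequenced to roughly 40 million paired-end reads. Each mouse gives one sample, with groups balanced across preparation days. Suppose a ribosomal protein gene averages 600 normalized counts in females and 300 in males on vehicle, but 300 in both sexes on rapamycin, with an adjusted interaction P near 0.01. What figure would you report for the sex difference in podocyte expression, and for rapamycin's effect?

The tdTomato-negative gate matters here, because unrecombined endothelial and mesangial cells are red, so they and any doublets containing them are rejected. Could a few stragglers still create the difference? All cells express ribosomal protein genes abundantly, so a few percent contamination should shift this count by roughly a few percent. Doubling it would take massive carryover confined to vehicle females, which is implausible with that gate and balanced preparation days.

I'd report twofold higher podocyte expression in females on vehicle (log2 difference of 1). Rapamycin lowers it by 50% in females, with no estimated change in males, giving a log2 interaction of −1, adjusted P about 0.01. Include your model's confidence intervals.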